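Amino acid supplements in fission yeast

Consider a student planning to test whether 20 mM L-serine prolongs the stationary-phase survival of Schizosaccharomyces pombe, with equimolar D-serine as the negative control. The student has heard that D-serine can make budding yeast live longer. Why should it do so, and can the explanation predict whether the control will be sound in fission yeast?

The cause is unknown. The effect is established in Saccharomyces cerevisiae BY4741 aged in synthetic complete medium with 2% glucose, where D-serine extends lifespan at 10–30 mM but not at 5 mM. It may act through a mechanism shared with high-dose L-serine, or through a separate one. It cannot replace L-serine nutritionally, and at 10 mM it leaves medium pH unaltered, so neither a growth test nor a pH reading can certify it as inactive.

There is consequently no mechanism from which to predict the response of fission yeast. The budding yeast effect is a reason to check, since a control that prolongs survival conceals part of the treatment's benefit.

Age four conditions in triplicate in a single batch: no supplement, 20 mM L-serine, 20 mM D-serine and 20 mM sorbitol. Compare mean lifespans with confidence intervals. D-serine qualifies as a negative control when it matches the unsupplemented cultures. A shift that sorbitol reproduces suggests osmolarity, while one that sorbitol does not reproduce suggests activity of D-serine itself.

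The student should run all four conditions and measure L-serine's benefit from the unsupplemented group.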